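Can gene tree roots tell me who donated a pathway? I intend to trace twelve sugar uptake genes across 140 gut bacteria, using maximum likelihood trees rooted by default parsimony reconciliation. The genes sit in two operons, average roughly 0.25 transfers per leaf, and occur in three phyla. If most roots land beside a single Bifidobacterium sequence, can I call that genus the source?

Your argument rests on the winner of a cost comparison in which one type of move can repair nearly any mismatch. Given enough such moves, a false starting point is probably as easy to defend as the true one.

Here the moves are transfers, and at your frequency they drive reconciliation roots out toward terminal branches. A root beside one sequence is what that artefact looks like, so you might name a recipient as the donor. Genes that travel together aren't independent witnesses, either.

Reroot all twelve trees by minimal ancestor deviation, which relies on branch lengths and beats reconciliation under heavy transfer or appreciable tree error. Check that rates aren't strongly unequal among lineages. Save reconciliation rooting for genes with up to about 0.05 transfers per leaf, and then use loss/duplication/transfer costs of 1/2/5 instead of 1/2/3. That change improves roots, but it isn't known to improve donor assignments.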